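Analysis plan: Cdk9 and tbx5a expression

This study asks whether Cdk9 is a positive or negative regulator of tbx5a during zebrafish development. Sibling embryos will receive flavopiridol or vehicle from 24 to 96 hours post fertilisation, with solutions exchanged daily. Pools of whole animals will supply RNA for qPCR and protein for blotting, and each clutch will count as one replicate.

Constant exposure does not ensure constant inhibition: polymerase II Ser2 phosphorylation can recover by 96 hours, and initially reduced transcripts can overshoot. We will therefore measure tbx5a and phospho-Ser2 two and four hours after dosing starts, then daily through harvest. Phospho-Ser2 will be normalised to total polymerase II and divided by the same-age vehicle value. The primary outcome is the tbx5a change at the earliest time this ratio is clearly below one. Subsequent reversals will be reported as possible rebound, whether or not phosphorylation has returned.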